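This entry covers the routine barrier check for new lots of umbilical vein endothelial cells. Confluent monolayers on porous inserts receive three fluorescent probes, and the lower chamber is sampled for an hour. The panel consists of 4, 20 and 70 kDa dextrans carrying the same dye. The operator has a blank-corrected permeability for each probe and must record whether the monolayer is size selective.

1. Check whether the probes share a route, because size predicts permeability only then. Streptavidin quantum dots, for example, appear to cross cell bodies and can outpace smaller proteins. This panel contains only dextrans, which pass mainly between cells, so that concern does not apply.
2. Rank the probes by size as usual. Expect permeability to fall from 4 to 70 kDa, because larger chains diffuse more slowly and meet more hindrance.
3. Record size selectivity if permeability falls more steeply than the free diffusion coefficient, since that extra decline reflects sieving.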